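No spots, so no RNA: that would be my hasty reading of a blank zebrafish embryo imaged with Cas13 and a guide RNA. But a dye on the guide's protein-binding end can abolish labelling, probably by disturbing folding or recognition, while the same dye helps at the other end.

I've also been reading about Tau. A bulky enzyme at this protein's N-terminus can prevent it from binding cells, probably by hiding a contact region, so its receptor seems absent. Both times, a property of the altered probe passes for a property of the specimen.

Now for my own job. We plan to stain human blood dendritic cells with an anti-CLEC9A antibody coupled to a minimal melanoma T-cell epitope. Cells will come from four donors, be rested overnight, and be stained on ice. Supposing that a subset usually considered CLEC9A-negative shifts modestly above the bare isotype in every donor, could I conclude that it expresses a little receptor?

I'd be making a claim about the specimen from an altered probe as well. My peptide, like that dye or enzyme, changes the surface available for contacts. Those examples lose signal, but an addition can also stick to things, and then I'd report a receptor that isn't there. Simply moving it might not help.

On mouse dendritic cells, antibody-coupled minimal ovalbumin epitope binds by itself, even on ice, staining receptor-negative cells and resisting receptor blockade. With another epitope and species, that's only a suspicion. I'll compare cargo-free antibody and an equally loaded isotype, then pretreat for 15 minutes with 15 µM free peptide, 100 µg/ml unlabelled antibody, or both. Real expression should show up without cargo and yield to antibody. If the shift yields to peptide instead, I'll try a longer peptide or genetic antigen fusion and retest.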